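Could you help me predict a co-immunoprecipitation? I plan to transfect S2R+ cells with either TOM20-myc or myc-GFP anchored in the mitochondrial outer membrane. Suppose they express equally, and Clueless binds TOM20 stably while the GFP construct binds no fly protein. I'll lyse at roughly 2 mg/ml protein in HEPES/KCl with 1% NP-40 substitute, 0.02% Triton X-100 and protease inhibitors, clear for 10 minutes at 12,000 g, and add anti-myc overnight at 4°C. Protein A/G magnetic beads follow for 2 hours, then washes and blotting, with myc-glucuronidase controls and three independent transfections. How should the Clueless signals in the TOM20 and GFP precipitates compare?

The comparison depends on whether the detergent really separates outer-membrane proteins from one another. A 12,000 g spin does not remove small vesicles, so any surviving membrane could let anchored GFP bring down TOM20 and Clueless simply as neighbours.

The quantities argue against this. A 1% solution supplies about 10 mg/ml detergent, dozens of times its critical micelle concentration. A lysate containing 2 mg/ml protein carries very roughly 0.3–0.6 mg/ml lipid, giving a detergent excess of about twentyfold by mass, whereas a few-fold generally suffices. The mitochondrial outer membrane is also poor in the sterols and sphingolipids that confer detergent resistance, and the overnight incubation allows ample time for dissolution. With micelles greatly outnumbering bait molecules, chance sharing of a micelle should be negligible too.

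A second possibility is that Clueless, a large RNA-binding protein, sticks to beads or aggregates overnight. This may produce a faint band, but it should be similar for all baits and will show in the myc-glucuronidase control. It would obscure the result only if it approached the specific recovery, which is unlikely with a stable interaction and ordinary detergent washes.

Clueless should therefore appear clearly in the TOM20-myc precipitate and be absent or faint in the anchored GFP precipitate, at about the glucuronidase level, given comparable bait recovery. The TOM20 lane may contain only a small share of the input Clueless, since untransfected cells and endogenous TOM20 also contribute to the lysate, but the enrichment over GFP should be evident.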